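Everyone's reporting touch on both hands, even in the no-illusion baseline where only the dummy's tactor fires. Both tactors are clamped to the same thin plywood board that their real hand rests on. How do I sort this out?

The plywood is almost certainly carrying the dummy tactor's vibration to the real hand, so people really are feeling it.

1. Confirm this with a colleague, eyes closed and wearing headphones playing masking noise. Fire only the dummy's tactor and have them report each burst, then repeat with it unclamped and held clear of the board. If detection disappears, you've found the route.

2. Move the dummy and its tactor to a separate, heavy stand, ideally off the table, with Sorbothane or soft foam underneath. Rest the real hand on foam, tape its tactor to the skin, and keep the cables slack and apart.

3. If they still feel it, unplug the real hand's tactor. If that stops it, look for electrical crosstalk or a trigger driving both channels, and use separate drivers if needed. Otherwise, lower the amplitude on both and check that the buzz is fully masked.

4. Verify the fix with about 40 eyes-closed trials, half with the dummy firing and half blank, in random order. Guessing should be near 50%.

If you can't isolate it, disconnect the dummy's tactor and signal its bursts with a small LED in every condition. Treat the data so far as pilot data, because the leak would also have added synchronous touch to any asynchronous condition.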